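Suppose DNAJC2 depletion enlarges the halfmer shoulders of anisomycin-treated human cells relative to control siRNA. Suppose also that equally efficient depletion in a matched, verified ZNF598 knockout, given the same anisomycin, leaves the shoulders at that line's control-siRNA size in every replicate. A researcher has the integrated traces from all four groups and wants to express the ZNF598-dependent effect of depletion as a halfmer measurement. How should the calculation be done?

Halfmers can persist without ZNF598 in anisomycin-treated human cells, so their mere presence cannot establish its activity. Here, however, the quantity of interest is an increase, and that increase is absent from the knockout. Ordinary halfmer scoring therefore applies.

Each halfmer is an mRNA carrying complete ribosomes and an unpaired 40S, which makes it sediment just beyond its parent peak. Let H be the shoulder area divided by total ribosomal area, which corrects for loading.

With control siRNA, a line has some background B, whatever its origin. After depletion it has B + E, where E is the net extra signal. Subtraction within each line gives

E = H(DNAJC2 siRNA) − H(control siRNA).

The part that requires ZNF598 is then

D = E(wild type) − E(knockout).

Since E(knockout) is about zero, D is about equal to E(wild type). Nothing in this calculation assumes that the extra 40S arose by splitting, which a trace cannot establish.

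Calculate D for each replicate, and report its mean and spread as the ZNF598-dependent halfmer increase.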